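Have you ever wondered whether a brighter neuron is really a busier one? In hippocampal slices, cells that have induced the gene Fos give weaker calcium flashes per spike than their neighbours. Nobody knows why, but imaging probably undercounts their firing.

Or consider lung cultures, compared by how soon nanoparticles pass through them. A line lying under deeper surface liquid may seem sluggish merely because the particles have farther to go. Both comparisons let an unmeasured difference pose as the interesting one.

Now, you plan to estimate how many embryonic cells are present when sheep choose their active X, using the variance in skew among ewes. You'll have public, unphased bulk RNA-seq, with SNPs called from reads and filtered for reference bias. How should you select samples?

Your skew is inferred too, and whatever else enlarges its signal will be counted with it. Where those experiments have flash size and liquid depth, you have imbalance affecting a whole library. Some public sheep samples show it, possibly through pooling or chimerism. They would inflate your variance, leading you to infer too few founding cells.

Neurons can be calibrated, but these samples must be left out. Don't accept one just because its X is cleanly imbalanced throughout, as that alone doesn't show skew. Give two size-matched autosomes from every ewe precisely the analysis you give the X, including variant calling. Keep her only if both folded estimates are below 0.60.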